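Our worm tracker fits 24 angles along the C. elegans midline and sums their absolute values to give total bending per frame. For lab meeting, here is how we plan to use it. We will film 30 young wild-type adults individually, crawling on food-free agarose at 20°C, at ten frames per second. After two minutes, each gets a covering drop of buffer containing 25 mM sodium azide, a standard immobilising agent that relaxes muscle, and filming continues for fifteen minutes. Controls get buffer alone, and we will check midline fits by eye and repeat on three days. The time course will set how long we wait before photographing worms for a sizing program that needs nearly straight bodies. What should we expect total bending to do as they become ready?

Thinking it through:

Azide blocks mitochondrial respiration, and as the body wall muscles relax, the worm's internal pressure and elastic cuticle tend to straighten it. Because we sum absolute angles, opposite bends cannot cancel, so an S-shaped worm scores high and a straight one scores low. A worm that stops moving while still curved also keeps a high score, which suits a sizing program that cares about shape.

Could the surface hold a relaxed worm in its last crawling posture? On bare agarose, the thin film of water around the body presses it against the gel and can preserve bends. Here we add a covering drop, which largely releases that restraint and lets the body straighten. The liquid itself changes the gait from crawling to swimming, and that could lower total bending before azide has done anything. However, buffer controls undergo the same transition and should keep bending rhythmically. Ten frames per second is enough to follow swimming at about two cycles per second, so a briefly straight swimmer should be easy to distinguish from a worm that stays straight.

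Tracking error could also obscure the endpoint, since absolute values turn every small error into a positive contribution. If each angle were off by one or two degrees on average, a perfectly straight worm would score about 24 to 48 degrees. That is well below the several hundred degrees of a crawling posture, so it sets a floor without hiding the decline. Larger failures from glare or coiling should show up in our checks by eye, while thirty worms and repeats on three days will show how much the timing varies.

Total bending should fall, perhaps after a brief spell of thrashing, and settle at a low, steady value somewhat above zero as the worms become ready, while controls keep oscillating. We are fairly sure of that pattern, probably unfolding over several minutes, and can go ahead as planned and let the time course set the wait.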